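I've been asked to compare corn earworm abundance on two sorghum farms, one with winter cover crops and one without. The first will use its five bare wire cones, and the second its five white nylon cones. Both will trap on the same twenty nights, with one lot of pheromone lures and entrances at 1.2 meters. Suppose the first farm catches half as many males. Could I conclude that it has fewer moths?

Night-to-night swings in flight are the obvious objection, but both farms will be sampled on the same dates.

What bothers me more is that I've matched the smell of the samplers and let their appearance change with the site. A baited device counts only animals that complete the approach. If they use their eyes along the way, a more conspicuous device records more of them from the same population, and the difference passes for abundance.

Here the cover-cropped farm has all the dull traps. Bare wire can catch under half as many males as white nylon, so my supposed result could arise with equal populations. I would report a scarcity that might not exist, and someone would credit the cover crops.

Could I just multiply the wire counts by a correction factor? I don't have a dependable one. Earworm males appear to locate traps partly by brightness against foliage, but the benefit of brightening a wire cone runs from modest to severalfold, and nobody knows why. Wrapping only the first farm's traps won't ensure a match either, since limited evidence suggests that wrapped cones can catch about twice what nylon ones do.

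I'll ask for wire cones on both farms, with cone and collector wrapped in white cheesecloth of the same weave and number of layers, and the openings left clear. We'll replace cloth as it darkens. If the owners must keep their own traps, I'll set bare, nylon and wrapped cones in replicated blocks on each farm, rotate them nightly, and compare their shares of each block's catch before interpreting any difference between farms.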